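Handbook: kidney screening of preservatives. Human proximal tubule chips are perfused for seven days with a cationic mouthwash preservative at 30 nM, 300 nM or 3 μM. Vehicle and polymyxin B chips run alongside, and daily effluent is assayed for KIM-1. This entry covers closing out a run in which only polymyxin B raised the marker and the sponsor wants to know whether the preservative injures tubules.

1. Stain every group before dismantling the chips. KIM-1 depends on expression and regulated shedding, and can stay flat at ten times a concentration that kills cells. Polymyxin B validates detection of its own type of injury only. Perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, then incubate for 10 minutes at 37 °C.

2. Count at least three random regions per tubule. Percent viability is 100 × (nuclei − dead cells) / nuclei. Compare with vehicle using chips as replicates, because regions are not independent.

3. Measure parent and metabolites in inlet medium, effluent and lysates by LC–MS/MS. Include a cell-free chip, because lipophilic cations bind plastic as well as accumulating in cells.

4. Report increased death as injury. Report no detectable injury only with negative direct measures and confirmed exposure, preferably across donors. KIM-1 alone leaves injury undetermined.

Evidence for such misses is limited and their frequency is unknown, so let the stain decide for this preservative.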